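Calcium imaging is used to tell whether a drug opens an ion channel. With the force sensor PIEZO1, a mutant may give no signal to the drug Yoda1, although the drug still prolongs its currents during stretch. Imaging examines resting channels, and force possibly uncovers a second drug site.

Cell sorting can similarly overlook superior strains of the fungus Trichoderma. Variants in protein processing can match their parent soon after germination, yet stand out after days of enzyme production, probably because processing becomes a bottleneck only then. Both methods underrate a component by inspecting it off duty.

**Exercise**

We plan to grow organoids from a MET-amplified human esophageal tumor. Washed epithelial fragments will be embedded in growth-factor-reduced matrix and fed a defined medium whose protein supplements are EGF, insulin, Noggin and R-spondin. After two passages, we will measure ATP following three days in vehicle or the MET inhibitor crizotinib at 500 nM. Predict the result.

**Solution**

A tissue's many inputs have been replaced by a short list. Anything that matters only in response to an omitted input will then appear not to matter. MET's ligand, hepatocyte growth factor (HGF), is not on the list, so the receptor may be like the unstretched channel or the lightly loaded fungus. Treated and control wells could give similar readings, wrongly suggesting that the tumor is indifferent to MET inhibition.

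Amplification does not guarantee freedom from HGF. Mouse mammary tumor cells can need it even with serum, EGF and insulin. Results elsewhere are inconsistent, so treat this as a possibility to check in organoids. Establish them with and without human HGF from first embedding, trying 250 ng/mL. Assay vehicle, HGF, crizotinib and the combination, with a baseline plate to measure growth. Dependent organoids should expand with HGF and lose that gain under drug. Confirm that phosphorylated MET rises and falls accordingly.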